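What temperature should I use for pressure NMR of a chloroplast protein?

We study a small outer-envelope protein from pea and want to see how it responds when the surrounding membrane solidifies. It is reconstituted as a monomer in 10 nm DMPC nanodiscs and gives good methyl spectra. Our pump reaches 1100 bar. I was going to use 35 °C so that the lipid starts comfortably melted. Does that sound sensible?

Try about 25 °C. Your choice would suit empty discs, which gel around 600 bar at 35 °C. A disc that small has only about four layers of lipid around its protein, though, and the protein interferes with their ordering. The transition can arrive 600–650 bar late, which amounts to a melting point roughly 10 °C lower. You may run out of pressure first.

For planning, use midpoint ≈ 60 bar/°C × (T − 25 °C) + offset, and aim near the middle of your pump's range. An offset of 625 bar gives 1250 bar at your proposed temperature, but 625 bar at 25 °C, where the loaded discs should still start fluid. Don't extend the formula outside 25–35 °C.

That offset is based on a single small β-barrel in this lipid and disc size. A different shape, loading or hydrophobic thickness could shrink, enlarge or reverse it, so measure yours. Step both loaded and empty discs through roughly 100 bar increments, let each step settle for 15 minutes, and take a 1D proton spectrum. Plot the acyl-chain intensities and subtract the empty-disc inflection pressure from the loaded one. Signals that remain strong with no inflection call for cooling, whereas signals that are weak from the outset call for warming.

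Next, make sure the drop really is gelation. It should be S-shaped, shift to higher pressure when you warm the sample, and be absent in discs made with a low-melting unsaturated counterpart of DMPC. A steady downward slope is insufficient.

Use only the loaded curve to name the phases. Past the transition, say that the outer lipid has gelled and the protein probably retains a fluid-like coat. Simulations of bilayers lacking a scaffold keep the nearest two layers disordered, but NMR gives you only the average.

Finally, line up your methyl data with that curve. Lipid-exposed groups may broaden on gelation. If a buried methyl weakens, search for a new, slowly exchanging partner peak before putting it down to relaxation.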